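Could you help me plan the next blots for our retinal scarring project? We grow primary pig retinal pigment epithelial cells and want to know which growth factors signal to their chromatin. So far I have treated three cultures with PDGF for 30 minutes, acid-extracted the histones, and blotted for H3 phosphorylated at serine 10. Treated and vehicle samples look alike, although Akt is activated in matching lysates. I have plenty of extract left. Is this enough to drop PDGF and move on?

Keep PDGF until you have probed for H3K9me2S10ph, the form carrying both dimethylated lysine 9 and phosphorylated serine 10. Many H3S10ph antibodies cannot bind it, yet it accounts for the detectable rise in starved human fibroblasts given EGF. Your blot could be missing an entire response. Reports from different labs are mixed, and pig cells may behave differently, so test both forms directly.

1. Buy an antibody against the combined epitope. Spot nitrocellulose with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tail peptides, adding phosphorylated K9me3 and acetylated versions if available. Require binding to the intended target alone. Test your existing antibody on a duplicate membrane.
2. Use your leftover extracts to find each antibody's linear range, blocking with BSA. Expect the dual mark to be scarce.
3. Starve fresh cultures for about 24 hours. Verify that treated and vehicle cells have matching cell cycle profiles, because extra mitoses could mimic induction.
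4. Collect a PDGF time course with matched vehicle samples on either side of 30 minutes. Let pilot variability set the replicate number, which may well exceed three.
5. Run parallel blots for the dual mark, conventional H3S10ph and total H3. Do not substitute loss of H3K9me2, as that pool is too large to shift measurably.
6. Divide each mark by total H3, then divide that ratio by the mean vehicle ratio. Keep the two fold changes separate, since intensities from different antibodies are not comparable.
7. If you see an increase, pretreat with the MSK inhibitor SB747651A at 5 µM for two hours. If the fibroblast mechanism applies, this or MSK2 knockdown should prevent it, while MSK1 knockdown should not. Resolve doubtful antibody results by mass spectrometry of each modification combination.

Should both marks stay flat, report no detectable bulk change. Increases at individual promoters would still be possible.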